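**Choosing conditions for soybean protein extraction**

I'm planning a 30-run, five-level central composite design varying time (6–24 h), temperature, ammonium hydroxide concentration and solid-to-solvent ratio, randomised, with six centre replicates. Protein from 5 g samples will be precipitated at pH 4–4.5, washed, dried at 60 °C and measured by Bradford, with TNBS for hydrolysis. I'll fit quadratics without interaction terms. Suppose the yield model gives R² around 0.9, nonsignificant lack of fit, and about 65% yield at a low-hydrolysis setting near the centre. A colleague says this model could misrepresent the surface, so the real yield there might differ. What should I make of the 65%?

Your colleague's concern depends on where you use the model. Each omitted interaction is a coefficient multiplied by two coded distances from the centre, so it vanishes at the centre and stays small nearby. Even a sizeable coefficient of five yield points contributes only about half a point when both factors are 0.3 coded units away. In a standard central composite design, omitting interactions also leaves the other coefficients unchanged. Large ones would tend to appear as lack of fit, and your six centre runs measure the yield in this neighbourhood directly.

The other thing I would consider is whether Bradford suits this material. It relies on dissolved, reasonably intact protein that binds dye like the standard, usually albumin. Heavily hydrolysed soy would read low, but you are measuring washed, acid-precipitated protein at a low-hydrolysis setting, so small peptides and most of the ammonia have already been removed. Soy globulins do bind dye somewhat differently from albumin, which can shift the absolute scale but should barely affect the ranking of nearby conditions. Redissolve the dried material fully, and use a soy standard or a nitrogen determination if you need to compare with other methods.

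I would take 65% as a sound estimate of precipitable protein yield by your assay, and expect a confirmation batch to fall within the prediction interval, probably a few points either side. Check that it sits sensibly beside the centre-run mean and go ahead. Your 30 runs already allow you to fit all six interactions, which would matter mainly if you moved towards the corners.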